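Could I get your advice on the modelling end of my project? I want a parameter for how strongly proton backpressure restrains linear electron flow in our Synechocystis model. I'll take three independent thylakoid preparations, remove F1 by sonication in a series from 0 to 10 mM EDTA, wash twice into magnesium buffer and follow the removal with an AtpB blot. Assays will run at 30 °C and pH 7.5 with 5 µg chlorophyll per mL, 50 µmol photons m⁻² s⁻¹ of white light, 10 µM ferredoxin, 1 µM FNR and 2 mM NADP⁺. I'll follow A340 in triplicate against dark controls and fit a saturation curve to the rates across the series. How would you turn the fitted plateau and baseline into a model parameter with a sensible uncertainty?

The natural parameter is one minus baseline over plateau, but it measures backpressure only if the ends of your series differ solely in proton permeability, and I doubt they do. Sonication in EDTA can also remove extrinsic proteins and calcium from photosystem II, detach residual phycobilisomes and release plastocyanin or cytochrome c6. Magnesium washes will not replace these, and an AtpB blot will not reveal their loss. Your plateau could therefore mark where uncoupling and damage balance, giving a precise fit to the wrong quantity.

The baseline is uncertain too. Sonicated membranes may already leak at zero EDTA, and at 50 µmol photons m⁻² s⁻¹ light may limit flow before proton accumulation does. Either would make the restraint look small. The acceptor side worries me less, because you supply ferredoxin, FNR and ample NADP⁺ throughout, and dark controls handle light-independent changes in A340. Neither provision, however, corrects for lost donor capacity.

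What separates these effects is comparing each sample with itself after its gradient has been collapsed. If EDTA only opens proton channels, fully uncoupled rates will be constant across the series while untreated rates rise to meet them. If uncoupled rates fall, the treatment is damaging the chain.

I would split each sample and assay it with gramicidin, at around 1 µM, or matched solvent, starting with the zero-EDTA material. In place of the fitted ratio, define the parameter as one minus the solvent rate over the gramicidin rate in those unstripped membranes. Average the triplicates, calculate one log rate ratio per preparation, and back-transform a t interval with two degrees of freedom. The result applies to this light level without ATP synthesis. If gramicidin gives no stimulation, or rates barely exceed the dark controls, leave the parameter unconstrained, since that would not show that living cells lack backpressure.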